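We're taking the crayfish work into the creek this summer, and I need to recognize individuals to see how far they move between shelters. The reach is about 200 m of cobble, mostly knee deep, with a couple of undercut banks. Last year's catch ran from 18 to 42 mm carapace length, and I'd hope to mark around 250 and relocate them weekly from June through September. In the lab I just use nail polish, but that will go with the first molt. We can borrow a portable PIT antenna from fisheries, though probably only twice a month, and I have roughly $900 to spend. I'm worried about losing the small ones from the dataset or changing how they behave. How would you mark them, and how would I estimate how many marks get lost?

I'd use PIT tags in the larger animals and visible implant elastomer in everyone, which keeps the small ones in the study and gives you a check on loss.

1. Get quotes first. Roughly $450 should buy 150 to 200 tags, leaving the rest for elastomer and needles. Confirm that the antenna reads your tags under cobble.
2. Inject 8 mm tags ventrally into the abdominal muscle, off the midline, in animals above about 25 mm carapace length. Above 30 mm, 12 mm tags give better range.
3. Give everyone a unique elastomer code under the abdomen. Four colors at three of six positions is plenty, and marks usually survive molts.
4. Clip a uropod too, renewing it at recapture, since it fades over two or three molts.

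Search by hand weekly, replacing stones, and scan first on antenna days. Include the undercuts and 50 m beyond each end. Shed tags still read, so check any that stop moving.

Estimate loss from the proportion of recaptures missing each mark, by size and time since marking. Beforehand, hold about 20 marked and 20 unmarked animals through a molt, favoring small ones, to compare survival and shelter use. Compare movement across sizes using hand recaptures only, since the antenna misses untagged animals.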